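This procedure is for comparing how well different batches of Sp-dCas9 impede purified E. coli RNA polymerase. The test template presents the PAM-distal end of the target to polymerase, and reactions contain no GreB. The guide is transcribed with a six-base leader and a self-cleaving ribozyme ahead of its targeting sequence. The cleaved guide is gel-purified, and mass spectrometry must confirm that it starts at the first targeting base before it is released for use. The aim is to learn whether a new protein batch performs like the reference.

Use the standard guide as supplied. Unpaired 5′ bases can raise PAM-distal read-through when they remain on the guide in the bound complex. Here the leader is cut away, and its absence is confirmed before the guide meets dCas9. It cannot affect the roadblock, so the construct needs no redesign and no leader comparison.

1. Take one released lot of guide for the whole comparison. Sharing a lot keeps differences in RNA quality from being mistaken for differences between proteins.

2. Load the new and reference dCas9 batches with guide at the same concentrations and for the same time. Unequal loading would change the amount of active complex.

3. Incubate each complex with the test template and measure occupancy, for example by gel shift. Unbound templates yield full-length RNA without any polymerase having passed a roadblock.

4. Prepare a reaction without dCas9. It defines the yield from an unobstructed template.

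5. Include a template with the target reversed. Blocking from the PAM-proximal side is almost complete, so a failure here sends you back to check binding.

6. Run replicate single-round reactions, stopping all of them after the same interval. Keep GreB out of every tube, because it restarts stalled polymerase and increases passage.

7. Separate the RNA on a denaturing gel, and divide each full-length signal by the no-dCas9 signal after correcting for loading. This puts both batches on one scale.

8. Judge the new batch against the reference from the same run. An ordinary guide allows something like 40% read-through in this orientation, so a substantial full-length band is normal and does not point to leftover leader.

9. Approve the new batch if its occupancy and read-through match the reference within the lab's tolerance and its full-length yield is clearly below the unobstructed level.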